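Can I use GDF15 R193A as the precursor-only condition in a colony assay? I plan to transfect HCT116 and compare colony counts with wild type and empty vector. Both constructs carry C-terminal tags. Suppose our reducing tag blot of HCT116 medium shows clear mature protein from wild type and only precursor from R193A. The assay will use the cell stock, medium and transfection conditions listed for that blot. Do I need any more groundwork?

How well a cleavage-site mutation blocks processing can depend on the cells expressing it. With R193A, the secreted balance moves toward precursor in HCT116, SW480 and LoVo, whereas Caco-2 continues to show a band of mature size. People get into difficulty by validating the construct in one line and then assigning a phenotype to the precursor in another, where its products may also be present.

You aren't changing hosts. Your colonies will come from the same HCT116 stock, under the same conditions, as the material on your blot, so that validation applies.

It is also the right sort of evidence. You have medium, which is where mature GDF15 mainly appears. You have tag detection, which reports only the introduced protein. And you have a clearly processed wild type alongside, which shows that the assay can reveal the product. With only precursor in the mutant lane, you have no reason to hunt for other cleavage motifs.

Plate your three groups as planned, include the blot with the colony counts, and use R193A as your precursor-only condition.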